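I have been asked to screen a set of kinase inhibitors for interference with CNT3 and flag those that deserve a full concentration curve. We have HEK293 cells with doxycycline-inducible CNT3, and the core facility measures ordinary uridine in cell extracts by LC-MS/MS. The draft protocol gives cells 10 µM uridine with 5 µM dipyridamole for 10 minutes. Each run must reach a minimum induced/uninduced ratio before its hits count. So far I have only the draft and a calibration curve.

The hit list depends on that ratio, so I need to settle the background inhibitor first. Dipyridamole blocks both ENT1 and ENT2, which sounds cleanest. But the instrument also sees the cells' own uridine, and closing both exits may trap it. That explanation is untested, but the control can rise proportionally more than the induced signal, roughly halving the ratio. I could end up rejecting sound runs.

I will compare no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR, which blocks ENT1) and 5 µM dipyridamole in induced and uninduced cells. Each condition gets its own uridine-free blanks. A blank that rises with inhibitor would suggest retained endogenous uridine.

I will choose by induced rate divided by uninduced rate, leaving blanks unsubtracted because a small remainder in the denominator makes ratios unstable. NBMPR is my starting choice, and no inhibitor should be nearly as good. Our own good batches will set the pass threshold.

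For compound effects, I will compare clearance, (induced rate − uninduced rate)/uridine concentration, within the linear uptake period.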